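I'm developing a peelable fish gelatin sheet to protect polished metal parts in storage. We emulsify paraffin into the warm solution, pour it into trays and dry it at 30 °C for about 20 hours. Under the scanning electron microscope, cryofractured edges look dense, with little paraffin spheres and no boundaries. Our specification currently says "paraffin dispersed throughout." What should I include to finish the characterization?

Include a stained cross-section before approving that phrase. The spheres prove only that some paraffin stayed inside. A metal-coated fracture shows topography, and a paraffin-rich skin can merge invisibly into the gelatin beneath it.

Dissolve Sudan III in the melted paraffin, then emulsify and cast as usual. Keep a vial of the emulsion at 30 °C for at least 20 hours, since a colored cream is an early warning.

The deciding step is to section the dried sheet and view it near 200× with differential interference contrast, beside a paraffin-free sheet. Inspect both edges for concentrated dye. The tray side can be enriched even when paraffin rises in the vial.

Next, take electron micrographs of each face at 1000–2500×, covering several spots because deposits may be patchy. Contact angle, gloss and vapor permeability offer support only.

If you find bands, specify "partly stratified, with some dispersed paraffin." Keep your wording if dye runs throughout and both faces agree. This concern rests on narrow evidence from other ingredients, so let your own sections decide.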